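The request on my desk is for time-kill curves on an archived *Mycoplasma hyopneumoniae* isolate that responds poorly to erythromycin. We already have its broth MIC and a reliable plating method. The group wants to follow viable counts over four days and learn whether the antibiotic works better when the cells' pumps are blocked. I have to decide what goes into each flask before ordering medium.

Four arms will do: solvent, reserpine, erythromycin, and both compounds. But the last arm is only interpretable if the first two give the same curve. At the 20 µg/mL familiar from *M. hominis*, reserpine holds this species back, so I could end up crediting pump blockade for the combined burden of two growth inhibitors.

My starting choice is therefore 5 µg/mL. Merely halving the usual amount is not known to be safe. Nor is 5 a token dose, because macrolide MICs can fall hundreds of times at that level with no growth penalty from reserpine alone.

Few strains underpin this, so a pilot comes first. Tubes at roughly 10⁶ CFU/mL get 0, 5, 10 or 20 µg/mL, identical solvent and no antibiotic. When the control changes color, around day two, I reject every tube that trails it and take the highest remaining dose, retesting lower if necessary. Daily plating on drug-free agar for four days must confirm normal growth.

Only then would lower counts with both compounds than with erythromycin alone point toward efflux. They would not tell me which pump.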